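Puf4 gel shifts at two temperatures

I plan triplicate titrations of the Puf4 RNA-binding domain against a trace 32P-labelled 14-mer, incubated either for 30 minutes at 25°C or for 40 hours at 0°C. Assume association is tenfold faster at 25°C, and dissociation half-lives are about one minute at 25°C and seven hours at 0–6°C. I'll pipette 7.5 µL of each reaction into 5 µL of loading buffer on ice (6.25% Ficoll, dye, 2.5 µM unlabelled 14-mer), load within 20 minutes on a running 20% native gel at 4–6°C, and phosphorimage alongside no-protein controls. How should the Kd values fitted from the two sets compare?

Since Kd is the dissociation rate constant divided by the association rate constant, warming raises it 420-fold through dissociation and lowers it tenfold through association. The question is whether the labelled RNA preserves that 42-fold difference through to the image.

During incubation, the slowest approach to equilibrium is set by dissociation. Thirty minutes at 25°C is thirty half-lives, and 40 hours at 0°C is nearly six, giving at least 98% completion. Both are adequate.

On transfer to ice, free RNA from the warm reactions could bind further and adopt the tighter cold equilibrium. However, the loading buffer supplies 1 µM unlabelled RNA after mixing, which captures free protein throughout the informative part of the titration. Existing complexes can only be lost. Such a small volume cools within seconds, costing perhaps several percent, and 20 minutes on ice costs about 3%. A run of one to two hours might release another 10–20%. These losses are proportionally the same at every protein concentration, so they lower the plateau without moving the midpoint, provided the amplitude is fitted.

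Finally, the probe must really be trace relative to the tighter, cold Kd. Otherwise protein depletion would inflate that value and compress the difference. The stated design assumes this, and lowering the probe concentration would confirm it.

The fitted Kd at 25°C should therefore be roughly 40 times the value at 0°C. Each set reports its incubation temperature despite the shared cold gel.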